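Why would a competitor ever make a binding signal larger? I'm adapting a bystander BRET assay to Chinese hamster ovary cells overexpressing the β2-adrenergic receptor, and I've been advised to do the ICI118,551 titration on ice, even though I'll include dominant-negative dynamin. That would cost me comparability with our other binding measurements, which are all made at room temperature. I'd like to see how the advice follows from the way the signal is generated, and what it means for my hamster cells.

The cause is unsettled, but the effect is clear. In HEK 293T cells overexpressing this receptor, low ICI118,551 concentrations raise the signal after two hours at room temperature, despite dominant-negative dynamin. Ice restores one-site behaviour.

Bystander BRET depends on acceptor density near the donor. Approximately, then, signal ∝ N × f, where N is the nearby receptor density and f is the fraction carrying tracer. For free tracer L and competitor I:

f = L / [L + Kd(1 + I/Ki)]

Raising I can only reduce f. A larger signal therefore means that something assumed constant has changed. Extra receptor reaching the surface would increase N, as would receptors shifting toward the luciferase. Tracer freed from intracellular sites would increase L. Blocking internalization excludes none of these, whereas cold could suppress any of them.

Hamster cells are outside the established case, and cold alters binding rates and affinity, which matters for your comparisons. Run both temperatures once:

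1. In two white 96-well plates, transfect 80,000 suspended cells per well with 0.2 μg receptor, 0.01 μg membrane-targeted Gaussia luciferase and 0.05 μg dynamin2A-K44A DNA.
2. A day later, wash into modified Krebs–Ringer medium at pH 7.4.
3. Add 300 nM BODIPY FL-(S)-propranolol and identical competitor series extending well below 10 nM. Reserve tracer-only and tracer-free wells on each plate.
4. Hold one plate on ice and the other at room temperature for two hours.
5. Supply 5 μM native coelenterazine and read at 27 °C with 480/20 and 530/20 nm filters.
6. Convert each change in the 530/480 ratio to a percentage of that plate's tracer-only change.

Expect the cold curve to fall regularly, and keep room temperature if the warm one does too. If only the warm curve exceeds 100%, adopt ice and take your IC50 from a one-site fit to the cold plate.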